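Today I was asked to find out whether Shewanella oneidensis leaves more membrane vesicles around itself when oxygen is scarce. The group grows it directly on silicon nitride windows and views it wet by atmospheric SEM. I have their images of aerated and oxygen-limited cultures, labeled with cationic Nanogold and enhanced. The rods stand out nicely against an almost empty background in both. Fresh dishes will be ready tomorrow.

I cannot take that empty background at face value. Surface gold can reveal rods while barely showing vesicles, so I need to load the lipid itself with metal.

After tomorrow's fixation, labeling and enhancement, I'll rinse with pH 7.4 buffer containing 0.15 M cacodylate and 2 mM calcium chloride. In the hood, the dishes get 20 minutes of 2% osmium tetroxide and 1.5% potassium ferricyanide in that buffer, 20 minutes of filtered 1% thiocarbohydrazide, and 30 minutes of 2% aqueous osmium tetroxide. Next come 2% uranyl acetate overnight at 4 °C and two minutes of 0.4% lead citrate. I'll wash with water after every reagent, then image at 30 kV in 10 mg/mL glucose.

The evidence comes from one other species, so I should first check purified Shewanella vesicles with and without counterstain. Stained medium will reveal precipitates, and negative-stain TEM can confirm budding. My counts, per cell and per 100 µm², will describe only vesicles retained within roughly 2–3 µm of the window.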